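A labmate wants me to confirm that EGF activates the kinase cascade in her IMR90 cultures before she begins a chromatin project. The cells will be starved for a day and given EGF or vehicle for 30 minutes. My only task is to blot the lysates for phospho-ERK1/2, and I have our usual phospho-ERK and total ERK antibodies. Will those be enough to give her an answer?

I'll run the vehicle and EGF lysates side by side and probe with our usual phospho-ERK1/2 antibody, using total ERK for normalization. That comparison answers her question.

The cells and treatment do remind me of a histone problem. In starved IMR90 given EGF for 30 minutes, the detectable gain in H3 serine-10 phosphorylation is on tails bearing lysine-9 dimethylation, which hides it from at least one standard H3S10ph antibody. Not all labs get the same result, so anyone measuring that mark should check their own vehicle and stimulated lysates with a peptide-validated H3K9me2S10ph antibody next to their usual one.

My target, however, is ERK. The epitope isn't on histone H3, so methylation of the H3 tail has no bearing on whether my antibody binds. Nor am I drawing any conclusion about histones, and an extra histone blot would add nothing to this job.

I'll calculate phospho-ERK over total ERK for each replicate, and if EGF raises the ratio above vehicle, I'll tell her the cascade is activated.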